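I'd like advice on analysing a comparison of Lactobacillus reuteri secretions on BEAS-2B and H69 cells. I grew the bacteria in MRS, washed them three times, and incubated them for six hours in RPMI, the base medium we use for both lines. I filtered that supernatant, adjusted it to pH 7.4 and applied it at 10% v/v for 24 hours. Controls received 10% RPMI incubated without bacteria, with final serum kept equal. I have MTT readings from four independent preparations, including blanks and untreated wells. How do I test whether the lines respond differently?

Your supernatant was collected in RPMI from washed bacteria, so the cells received essentially no MRS. A shared 10% dose causes trouble when the supernatant is spent MRS, because that broth can injure BEAS-2B at a few percent while H69 withstands far more. Your vehicle is the cells' own base medium, so the ordinary analysis at 10% is appropriate.

1. Average the technical replicates for each condition within each run.
2. For each line, calculate relative viability as 100 × (supernatant − blank)/(RPMI control − blank).
3. Compare the lines with a paired t-test on the logarithms of those values, pairing by bacterial preparation. Your sample size is four, however many wells you filled.
4. Convert the mean log difference and its 95% confidence interval back to a ratio. Plot all four pairs, and show the untreated wells alongside the controls as usual.

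A consistently lower value in one line means that its MTT signal is more sensitive to the conditioned medium at this dose and time. A wide interval spanning one leaves the question open.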